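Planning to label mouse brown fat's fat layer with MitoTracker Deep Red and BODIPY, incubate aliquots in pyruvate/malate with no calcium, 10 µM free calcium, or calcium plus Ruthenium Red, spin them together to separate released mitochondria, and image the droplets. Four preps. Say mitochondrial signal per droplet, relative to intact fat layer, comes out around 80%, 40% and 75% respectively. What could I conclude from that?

You could conclude that calcium promotes release of mitochondria from the droplets, and that most of the effect is sensitive to Ruthenium Red, which points to calcium uptake through the mitochondrial uniporter.

The spin could pull some mitochondria off by itself, but all three aliquots are spun together, and your no-calcium sample measures that loss. It retains 80%, so incubation, handling and centrifugation together cost about 20 points. They can't account for the further fall to 40%, or for its prevention by an inhibitor in a tube that experienced the same force. If calcium loosens the attachment and the spin finishes the separation, that is still a calcium effect on attachment.

Use the no-calcium aliquot as your baseline. Calcium takes the signal from 80% to 40%, so it halves the droplet-associated mitochondrial signal. Ruthenium Red preserves 35 of those 40 points, or nearly 90% of the effect. That protection suggests calcium has to enter the mitochondria to act. I wouldn't interpret the remaining gap between 75% and 80%, which could easily be ordinary variation.

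Calculate those differences within each prep and show all four paired sets, treating the prep as the replicate. If they agree, you can report that 10 µM free calcium reduces mitochondrial retention on isolated brown fat droplets by about half with pyruvate/malate, and that Ruthenium Red largely prevents it.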